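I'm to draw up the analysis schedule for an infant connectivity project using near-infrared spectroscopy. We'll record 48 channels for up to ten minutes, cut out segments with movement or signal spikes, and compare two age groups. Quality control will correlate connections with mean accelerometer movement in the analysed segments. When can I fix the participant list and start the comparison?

My deadline hangs on a test performed after cleaning, and cleaning can remove the evidence that a test needs. Chemists risk this when they rinse fat from magnetic particles holding milk pollutants: acetone can take the pollutants too, probably by disrupting hydrophobic binding, and the later reading comes out low.

Our cuts are that rinse. A wriggling baby could have a quiet average and very little data. If one age group loses more, I might report the consequences as development.

In scrubbed fMRI, connectivity can pass against mean motion while remaining tied to frame loss. For our optical recordings that's a suspicion, so I'll schedule a check. I'll correlate each connection with movement, number of samples removed and proportion retained, provisionally seeking over 95% overlap with each permutation null. I'll reserve time to revise denoising or exclusions if any fails, judging individual loss by proportion because durations vary. The list gets fixed after rechecking, and before comparing ages.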